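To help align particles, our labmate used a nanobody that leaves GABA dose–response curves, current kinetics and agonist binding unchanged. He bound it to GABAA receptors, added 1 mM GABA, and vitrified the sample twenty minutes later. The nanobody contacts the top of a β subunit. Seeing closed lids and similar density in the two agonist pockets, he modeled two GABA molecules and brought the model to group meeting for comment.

The assignment is reasonable. Adding a binder first is a concern when it potentiates the receptor, because favoring the agonist-bound conformation may shut the contacted subunit's pocket from afar before anything has entered. His nanobody changes neither gating nor agonist binding, so it supplies no such push, and its contact with β gives no reason to expect a vacancy. Saturating GABA should reach both sites, as his density indicates. He should keep both ligands, run the usual checks of fit and geometry, and carry on with refinement.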